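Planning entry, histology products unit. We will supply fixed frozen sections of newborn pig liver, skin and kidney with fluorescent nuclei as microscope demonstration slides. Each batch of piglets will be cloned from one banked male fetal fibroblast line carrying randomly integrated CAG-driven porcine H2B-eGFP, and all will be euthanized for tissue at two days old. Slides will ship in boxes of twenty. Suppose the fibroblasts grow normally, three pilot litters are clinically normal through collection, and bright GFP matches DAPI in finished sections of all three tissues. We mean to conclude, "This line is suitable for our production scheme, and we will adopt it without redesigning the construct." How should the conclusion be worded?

The transgene starts in a banked fibroblast, at an integration site nobody chose. It could have disrupted a gene, and a tagged histone could burden chromatin or interfere with mitosis. Normal growth argues against a serious cellular defect. Because every batch returns to the same bank, there is no breeding step in which copies could segregate, an insertion could become homozygous, or expression could fade over generations.

The nucleus then passes through transfer, reprogramming and gestation, where silencing or developmental toxicity would be most likely to appear. Cloned animals can vary epigenetically, but three clinically normal litters with bright nuclei have already come through that same process. They do not establish a precise cloning efficiency, and the proposed conclusion claims none.

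After birth, the animals need to remain well for two days. Continuous H2B-eGFP expression might conceivably affect later growth, organ function or fertility, but no production animal will reach those stages. The pilot covers the entire lifespan the scheme uses. Expression in uncollected organs is equally irrelevant to the product.

At collection, the label goes through fixation, freezing, sectioning and washing. Incorporation into chromatin keeps it in the nucleus, and any serious quenching or masking by liver and kidney autofluorescence would have shown in the finished sections. DAPI reveals the nuclei that GFP alone would leave uncounted, so agreement between the two also answers the concern about patchy expression. Boxing and shipping follow, where fading depends mainly on mounting and storage and gives no reason to rebuild this construct. The sentence makes no shelf-life promise.

Keep the wording as proposed: "This line is suitable for our production scheme, and we will adopt it without redesigning the construct." I am confident that the stated results support it, because the pilot tested the same cell source, collection age, tissues and finished preparation that production will use.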